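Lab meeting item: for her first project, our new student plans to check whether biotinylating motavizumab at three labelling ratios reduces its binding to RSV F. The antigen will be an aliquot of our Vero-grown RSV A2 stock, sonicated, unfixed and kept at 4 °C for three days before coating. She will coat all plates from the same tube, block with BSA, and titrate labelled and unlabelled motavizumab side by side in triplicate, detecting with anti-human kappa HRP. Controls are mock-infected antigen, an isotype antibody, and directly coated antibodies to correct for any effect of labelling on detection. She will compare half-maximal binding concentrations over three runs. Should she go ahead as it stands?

Let's start with the antigen, since it looks like the weak point. RSV F is metastable, and after sonication and three days unfixed at 4 °C we should expect some, perhaps much, of it to have flipped from the prefusion to the postfusion form. That would matter for a prefusion-specific antibody. But motavizumab binds antigenic site II, which is retained in both conformations, so we keep our epitope. Coating every plate from one tube also means that labelled and unlabelled antibody meet the same mixture, and any drift between runs affects both sides of the comparison.

Next we can ask whether a weaker signal might reflect poorer detection. Biotin attached to light-chain lysines could hinder the anti-kappa reagent and mimic lost binding. The directly coated antibodies address that, and a uniform drop in detection would mainly lower the plateau while leaving the half-maximal concentration about the same. Because we aren't detecting with streptavidin, extra biotin can't boost the signal and conceal damage, and biotin in the cell material or BSA is irrelevant.

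What about the crude coating? It contains plenty of Vero and medium protein, and heavy labelling can make an antibody stickier. We would see that on the mock-infected antigen, while the isotype control covers nonspecific IgG binding to infected material.

Finally, we have a very tight, bivalent binder on immobilised antigen, so a modest change in intrinsic affinity could leave the curve unmoved. That limits what we could say about a dissociation constant, but her question is whether labelling reduces binding, and side-by-side titrations at three ratios over three runs are a reasonable test of that in practice.

None of these risks is likely to mislead us about the comparison she is making. She should go ahead as it stands.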